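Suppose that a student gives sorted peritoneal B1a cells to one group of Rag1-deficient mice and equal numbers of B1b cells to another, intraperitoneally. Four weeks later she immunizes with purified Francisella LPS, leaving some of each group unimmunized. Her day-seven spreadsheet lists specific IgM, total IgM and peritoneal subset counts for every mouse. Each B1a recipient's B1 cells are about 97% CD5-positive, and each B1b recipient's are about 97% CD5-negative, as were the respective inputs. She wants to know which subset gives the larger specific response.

**1. When would a comparison of transfer groups fail to answer her question?**

It would fail if the recipients no longer carried the subset they were given. Rag1-deficient mice that receive well-sorted B1a cells and are later immunized with this LPS can end up with both B1a and B1b cells. Serum antibody from such a mouse cannot be assigned to either subset, and similar titers in the two groups would not show similar responses by the subsets. Results differ between labs, so the matter is decided by counting both subsets in one's own recipients.

**2. Does that difficulty apply to her mice?**

It does not. Her spreadsheet already holds those counts, and they come from the same immunized animals that supplied the serum, on the same day. Every recipient matches its sorted input. The B1a group therefore represents B1a cells, and the B1b group represents B1b cells. She needs no further staining or transfer.

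**3. How should she analyze the data and state the result?**

She should make the ordinary comparison between groups.

First, she averages the technical replicates to obtain one specific IgM value per mouse, since the mouse is the experimental unit.

Second, she compares immunized and unimmunized animals within each transfer group, to see how much antibody the immunization induced.

Third, she takes logarithms of the titers and compares the two immunized groups, for example with Welch's t test. With base-ten logarithms, the fold difference is 10 raised to the power of (mean log titer in B1a recipients − mean log titer in B1b recipients).

Fourth, she plots every mouse, shows total IgM alongside, and gives the confidence interval for the fold difference.

She then reports that fold difference as the relative response of B1a and B1b cells in this transfer experiment.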